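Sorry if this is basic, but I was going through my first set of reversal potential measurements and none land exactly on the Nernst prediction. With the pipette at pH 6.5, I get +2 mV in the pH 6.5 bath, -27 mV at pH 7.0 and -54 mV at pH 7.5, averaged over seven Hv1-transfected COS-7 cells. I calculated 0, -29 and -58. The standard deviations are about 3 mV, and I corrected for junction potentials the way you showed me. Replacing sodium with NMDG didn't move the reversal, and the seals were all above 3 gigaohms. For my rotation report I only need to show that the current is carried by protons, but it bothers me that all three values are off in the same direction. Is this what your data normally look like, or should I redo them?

These are good data, and you don't need to redo them. Measured Hv1 reversal potentials commonly fall a few millivolts from the Nernst prediction, and yours are within 2 to 4 mV. The most informative number is the slope, which is 56 mV per pH unit against an ideal 58. Together with the lack of a shift when you replaced sodium with NMDG, that is convincing evidence that protons carry the current.

Errors in the same direction are unsurprising, because all three measurements share a pipette solution and electrodes. The +2 mV in symmetrical pH suggests a small constant offset, and a pipette solution just 0.03 pH units more alkaline than intended would account for it. So would slight electrode drift or a small error in the junction correction. Allowing for that leaves only about 2 mV at pH 7.5, which a little leak or proton depletion during the activating pulse could easily produce. Report the values as measured, without subtracting the offset.

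For the report, plot mean reversal potential against bath pH with standard deviations, and draw the Nernst prediction as a dashed line. Give the temperature and number of cells, and state that junction potentials were corrected. If each cell saw all three baths, fit a slope for each and report the mean and standard deviation, since a constant offset has no effect on the slope. Put the sodium and NMDG values alongside.

You could write, "The reversal potential shifted by 56 mV per unit of external pH, close to the Nernst prediction of 58 mV, and was unchanged when sodium was replaced with NMDG, indicating that the current is highly selective for protons." It is also worth mentioning that protons were present at less than one micromolar, while the main salts were at many millimolar, so even a slight permeability to those ions would have pulled your values far from the prediction.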